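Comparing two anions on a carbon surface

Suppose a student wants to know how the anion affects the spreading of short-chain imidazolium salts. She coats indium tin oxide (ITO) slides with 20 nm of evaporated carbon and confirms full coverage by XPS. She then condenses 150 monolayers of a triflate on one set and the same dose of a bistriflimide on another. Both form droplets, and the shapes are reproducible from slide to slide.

The natural first move is to fit the droplets and assign any difference to each anion's affinity for carbon. Yet the two liquids may no longer rest on the same solid. An ionic liquid can dislodge a coating that was complete when XPS was recorded. A short-chain triflate may open this one by about 100 monolayers, and a bistriflimide by about 200. Exposed patches probably make carbon seem less wettable, by an unknown amount, and every replicate would share the error.

The student should first examine the background of her samples by SEM at 20,000–100,000×, with undosed carbon and bare ITO for reference. Oxide grain texture and receding carbon borders indicate damage, which AFM steps of roughly 20 nm would corroborate.

Because those dose limits are approximate and rest largely on qualitative images, she should locate her own using fresh slides at 25, 50, 100, 150, and 200 monolayers. She can then compare the liquids, away from coating edges, at a dose where both leave the carbon whole. Angles from damaged slides describe an altered surface and should stay out of adhesion calculations.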